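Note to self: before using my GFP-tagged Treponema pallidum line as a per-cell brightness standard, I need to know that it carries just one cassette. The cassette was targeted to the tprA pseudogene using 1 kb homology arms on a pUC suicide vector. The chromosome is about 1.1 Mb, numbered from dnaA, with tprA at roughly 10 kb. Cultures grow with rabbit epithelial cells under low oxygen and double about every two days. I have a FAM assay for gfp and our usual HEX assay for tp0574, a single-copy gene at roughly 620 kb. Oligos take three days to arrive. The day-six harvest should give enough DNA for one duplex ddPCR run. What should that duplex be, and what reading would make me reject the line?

You already own assays for gfp and a single-copy gene, so the convenient duplex is gfp against tp0574, with a ratio of one meaning one cassette. Consider, though, how a sound line could fail that test with flawless pipetting.

The positions matter. At 10 kb, the cassette lies beside the presumed origin, whereas 620 kb is almost opposite on a 1.1 Mb circle. Any chromosome partway through replication carries two copies of the first region and one of the second. A single insertion could therefore read anywhere between one and two.

Does a two-day doubling time remove the worry? It would if the forks moved as fast as those of E. coli, finishing in minutes. But slow organisms can also have slow forks, and we do not know what fraction of this cycle replication occupies, or whether it has stopped by day six. A reading of 1.5 would be uninterpretable, and you have only one run. New oligos will arrive three days before the harvest, so avoiding that ambiguity costs no time.

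Rabbit DNA should not amplify with specific assays. Leftover suicide plasmid cannot replicate and should have been diluted away in an established line. Tandem integration is more relevant, because joined cassettes would share a droplet and be counted once, hiding exactly the fault you are seeking.

Order a HEX assay now for unique chromosomal sequence a few kilobases from tprA, outside both homology arms and clear of tpr paralogues, and duplex it with FAM gfp. Digest the DNA with an enzyme that separates potential cassette copies while sparing both amplicons. Expect a ratio near 1.0, and reject the line if the confidence interval lies wholly above about 1.2 or below 0.8, suggesting extra copies or cells lacking the cassette, respectively. I am unsure how large the replication bias really is, but confident that a neighbouring reference will cancel it.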